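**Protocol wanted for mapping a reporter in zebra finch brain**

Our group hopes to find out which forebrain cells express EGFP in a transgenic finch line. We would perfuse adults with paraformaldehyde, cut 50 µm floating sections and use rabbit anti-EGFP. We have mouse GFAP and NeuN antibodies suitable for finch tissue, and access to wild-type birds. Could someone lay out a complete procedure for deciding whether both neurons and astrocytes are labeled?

The step that could most change your answer is heating the sections before the primary antibody. In adult CMV-EGFP mouse forebrain fixed with paraformaldehyde and picric acid, ordinary staining is strong in many neurons and weak in astrocytes, even with extended detergent treatment. After heating, astrocytes stain much more strongly and consistently. Without it, you could mistake a broadly expressed reporter for a neuronal one.

Heat might expose hidden epitopes, though better antibody penetration could also explain the effect. The gain isn't established in birds or with paraformaldehyde alone, so use the mouse procedure as your starting point, with these controls.

1. Collect matching sections from transgenic and wild-type birds, and carry both through every step.
2. Block for 12 hours at 4°C in 0.1 M phosphate buffer containing 0.4% Triton X-100 and 10% heat-inactivated horse serum.
3. Heat at 80°C for 15 minutes in 0.1 M Tris, pH 8.0, with 50 mM glycine. Let a few adjacent sections skip this, to check the benefit in finch. Also reserve unheated tissue for native fluorescence or heat-sensitive markers.
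4. Incubate for 12 hours at 4°C with rabbit anti-EGFP and either mouse anti-GFAP or mouse anti-NeuN, starting at 1:1,000 each in blocking buffer.
5. Wash, then apply fluorescent secondaries at 1:1,000 overnight at 4°C.
6. Wash again and mount.
7. Image both genotypes with identical settings. The heated, co-stained wild-type sections reveal any background caused by heating and any GFAP signal crossing into the EGFP channel.
8. Score an astrocyte as positive only if it is brighter than that control.

If astrocytes come up strongly, report them as expressing EGFP, without inferring that they make as much as neurons. If they stay at wild-type levels after heating, report no detectable astrocytic EGFP under these conditions.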